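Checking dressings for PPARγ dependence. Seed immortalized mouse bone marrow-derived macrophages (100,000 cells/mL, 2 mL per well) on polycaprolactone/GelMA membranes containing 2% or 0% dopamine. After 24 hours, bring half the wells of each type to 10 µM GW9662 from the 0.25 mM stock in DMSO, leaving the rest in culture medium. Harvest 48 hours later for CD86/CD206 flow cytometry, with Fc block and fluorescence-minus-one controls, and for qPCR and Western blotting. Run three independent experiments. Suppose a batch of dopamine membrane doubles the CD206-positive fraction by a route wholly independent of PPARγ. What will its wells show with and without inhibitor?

Let's start with the dilution. Going from 0.25 mM to 10 µM is 1 in 25, so we add about 80 µL of stock per 2 mL well. Our inhibitor wells then spend 48 hours in 4% DMSO, while the comparison wells get none.

Could the solvent matter? At 0.1% we would hardly worry, but we are forty times higher. DMSO alters macrophage inflammatory signalling at around 1 to 2%, and two days at 4% is likely to suppress growth and kill a substantial share of cells. Fc block and fluorescence-minus-one controls cannot correct for that, and the qPCR and blots sample the same stressed cultures.

Without inhibitor, we will see the doubled CD206-positive fraction. With inhibitor, we will most likely see fewer healthy cells and a blunted or lost increase, falsely suggesting PPARγ dependence. The exact shift is uncertain, especially as dying cells bind antibody nonspecifically. The 0% dopamine wells will suffer too, but we cannot assume the damage subtracts out equally. We should use a 10 to 20 mM stock, match the resulting 0.05 to 0.1% DMSO in all wells, and add a viability dye. This batch's doubling should then persist with GW9662.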